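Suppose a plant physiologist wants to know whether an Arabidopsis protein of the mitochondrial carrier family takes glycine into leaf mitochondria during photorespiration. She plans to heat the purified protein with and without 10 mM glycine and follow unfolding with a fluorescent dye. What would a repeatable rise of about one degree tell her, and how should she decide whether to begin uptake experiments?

Glycine at 10 to 50 mM raises the melting temperature (Tm) even of mitochondrial carriers with unrelated substrates. Her rise could therefore appear whether or not the protein transports glycine, and repetition cannot separate those cases. Evidence of recognition must come from a difference between proteins.

For her protein and several family members with unrelated substrates, she should calculate ΔTm = Tm(with glycine) − Tm(same protein alone), at 10 and 50 mM, in triplicate, with matched buffer, detergent and lipid. Similar values provide no substrate evidence. She should begin glycine uptake experiments if her protein's ΔTm is unique or clearly larger.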